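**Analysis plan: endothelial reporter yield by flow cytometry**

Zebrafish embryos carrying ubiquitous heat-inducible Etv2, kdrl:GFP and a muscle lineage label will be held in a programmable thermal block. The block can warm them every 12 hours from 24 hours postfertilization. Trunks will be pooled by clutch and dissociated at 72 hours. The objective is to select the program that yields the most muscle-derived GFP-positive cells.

The reference program will be one 30-minute pulse at 38.5°C at 24 hours, within the competence window of fast muscle. Programs with two and four pulses will share its start and harvest times. Each will include identically warmed siblings without inducible Etv2.

Pulse number will be analyzed as a category, with clutch as a blocking factor. A rising or saturating dose curve would be unsuitable, because reinducing a normally transient factor can extinguish its target reporter. We predict a clear response after one or two pulses and near-background values after four.

The primary outcome will be lineage-positive, GFP-positive cells per trunk. We will not normalize to native endothelium, whose signal may also collapse. Intact siblings will be assessed for edema, native vessels, apoptosis and perfusion, then reimaged later, since cytometry cannot establish why cells are missing.

Existing evidence supports only the direction of the effect, so we will estimate its size ourselves. Any extension to human cultures, which can convert under sustained ETV2, will add multiday induction with and without withdrawal.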